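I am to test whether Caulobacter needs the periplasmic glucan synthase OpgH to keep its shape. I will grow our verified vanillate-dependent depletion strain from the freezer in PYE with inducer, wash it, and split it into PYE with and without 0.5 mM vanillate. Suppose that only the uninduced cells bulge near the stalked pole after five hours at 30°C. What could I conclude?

An envelope mutant in dilute medium makes me pause, since cells that cope with ordinary growth can fail under added stress. OpgH depletion strains can be unrecoverable in PYE despite induction, probably for osmotic reasons, which is why they are built in M2G. Could that trouble be mistaken for depletion here?

It arises during construction, though, and my cells face neither transformation nor selection of recombinants. The finished strain grows normally in PYE with inducer, and my induced half controls for the washing and the medium.

I could conclude that depleting OpgH disrupts cell shape under these conditions. I will run the experiment in PYE as written.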